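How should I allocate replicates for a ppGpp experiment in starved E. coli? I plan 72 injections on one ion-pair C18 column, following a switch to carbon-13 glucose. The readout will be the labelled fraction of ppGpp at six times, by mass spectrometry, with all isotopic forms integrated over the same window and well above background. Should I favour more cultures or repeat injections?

A long series on one surface invites drift as deposits accumulate. In this separation ppGpp can split after 30–50 injections, probably from divalent metals, and integrating part of it understates the amount. Concentration measurements therefore call for routine washing with 50 mM EDTA at pH 8.0.

Your peak may well split too. However, carbon-labelled and unlabelled ppGpp have the same phosphate chemistry and travel together. Any portion missing from your window is missing equally from both, so it cancels in the fraction. With ample signal, your answer is unchanged.

Allocate replicates as usual, favouring independent cultures. Twelve cultures at six times, injected once each, will use your 72 injections. Correct for natural isotope abundance, fit each culture's labelling curve, and report the variation between cultures.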